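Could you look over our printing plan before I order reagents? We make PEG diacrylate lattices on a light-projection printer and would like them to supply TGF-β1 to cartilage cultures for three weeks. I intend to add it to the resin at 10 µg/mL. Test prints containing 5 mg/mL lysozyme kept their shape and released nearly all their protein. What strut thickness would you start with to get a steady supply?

Print without TGF-β1, wash and sterilise the lattices, and soak it in afterwards. Photocuring can leave almost none of a dilute cytokine detectable, probably through radical reactions that plentiful lysozyme masks. Strut thickness cannot fix that.

Add 5% 3-sulfopropyl acrylate potassium salt to the resin so that negative charges can slow release. Load rinsed prints for 24 hours at 37 °C in five gel volumes at 2 µg/mL. Prolonged delivery this way is demonstrated only for IL-4 in culture, so verify your TGF-β1 uptake, output and third-week activity before refining the geometry.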